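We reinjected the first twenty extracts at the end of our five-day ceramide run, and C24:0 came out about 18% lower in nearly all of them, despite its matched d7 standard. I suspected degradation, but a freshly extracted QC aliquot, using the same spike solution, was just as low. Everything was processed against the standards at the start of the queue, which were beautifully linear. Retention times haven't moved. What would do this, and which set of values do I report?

My best bet is that the instrument's relative response to C24:0 and its d7 standard drifted, leaving your opening calibration out of date. Sphingolipid area ratios can move over several days even with a matched standard, and good linearity says nothing about whether the slope holds. The fresh QC argues against degradation, and a changed spike solution couldn't alter extracts already made.

Report the original twenty values, provided their neighbouring QCs passed, since they were measured closest to the curve. Later samples are the concern, so plot QC ratios and both raw areas against injection order, then reinject the calibrators and an unspiked extract.

- If the calibrators are also about 18% low, response drift is likely. The cause is uncertain, but source fouling or shifting mass calibration might affect the two signals unequally, especially if one is near saturation. Clean, check the tune and recalibrate.
- If the unspiked extract shows signal in the d7 channel, accumulated background is inflating your standard. Flush the column with isopropanol and lengthen the gradient wash.
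- If only the extracts read low, suspect a developing matrix effect. Try a fivefold dilution and replace the guard column.

For the intervening samples, interpolate between opening and closing calibrations only if the drift was smooth and independent QCs then pass. Run those closing standards before cleaning anything. Otherwise, reinject everything after the last passing QC with fresh curves.

Next time, run a curve with every plate, at least daily, and quantify each sample against the acceptable curve nearest in time, since pooling the curves leaves the trend in. Randomise the samples and inject a pooled QC every ten injections.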